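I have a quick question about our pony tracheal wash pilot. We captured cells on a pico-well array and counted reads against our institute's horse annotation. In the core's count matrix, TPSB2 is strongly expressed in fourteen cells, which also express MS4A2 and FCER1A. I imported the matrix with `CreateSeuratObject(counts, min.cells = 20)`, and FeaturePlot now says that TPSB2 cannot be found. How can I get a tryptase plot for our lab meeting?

The standard move is to search for the symbol and check the filters, which fails when a gene carries someone else's name. Tryptase seems to be filed as RET in one horse annotation, and finding it there means examining the proteins of odd mast cell markers. Your original matrix, however, already has TPSB2 in the right cells, so ordinary troubleshooting is enough. Fourteen cells falls below your threshold of twenty. Rebuild with `CreateSeuratObject(counts, min.cells = 3)`, repeat normalisation and embedding, and plot TPSB2 alongside MS4A2. Nothing needs renaming.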